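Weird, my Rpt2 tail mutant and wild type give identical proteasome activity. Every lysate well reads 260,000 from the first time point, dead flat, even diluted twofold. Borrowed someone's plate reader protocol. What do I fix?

Turn down the gain. An identical, flat 260,000 that ignores dilution almost certainly means the detector is saturated, so you haven't compared the strains yet. The borrowed protocol was probably set for a dimmer assay, and those readings can't be rescued.

Assuming you're using Suc-LLVY-AMC, check for excitation around 360 to 380 nm and emission around 460 nm, reading from the top of a black plate. Make a free AMC series from 0 to 10 µM in assay buffer and set the gain so the highest standard reads about 80% of maximum. Keep that gain fixed between plates. Avoid autogain on your starting samples, because it leaves little room for the signal to rise.

Then run a small test with buffer alone, substrate alone and a few fivefold lysate dilutions. If buffer still reads at the ceiling, recheck the filters and plate. If substrate alone is very bright, it is too concentrated or has hydrolyzed, so check the dilution and try a fresh stock. If only the lysate reactions are high and flat, they are probably running off scale or finishing before the first read, so use less lysate and add substrate immediately before reading.

For the real comparison, start with 5 to 10 µg of protein in 100 µl with 100 µM substrate, in 50 mM Tris at pH 7.5, 5 mM magnesium chloride, 1 mM ATP, 1 mM DTT and 10% glycerol. Read every minute for 30 to 60 minutes at 30°C and compare initial slopes, subtracting the rate with 50 µM MG132. You can trust the assay when half the lysate gives half the slope.

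Keep ATP in the lysis buffer too, and leave out protease inhibitor cocktails. Also check whether the borrowed recipe contains SDS, since 0.02% opens the 20S gate and could hide the very defect an Rpt2 tail mutant should have. Use it only in parallel wells, as a measure of total core activity.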